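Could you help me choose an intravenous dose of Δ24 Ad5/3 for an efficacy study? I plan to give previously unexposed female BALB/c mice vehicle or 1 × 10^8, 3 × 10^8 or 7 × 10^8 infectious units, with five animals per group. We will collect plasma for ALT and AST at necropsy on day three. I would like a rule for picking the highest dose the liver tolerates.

Add a bleed at about 12 hours before you base a dose on these enzymes. At your top dose, this vector raises ALT by then, likely in part through capsids killing the liver's Kupffer cells. Values can be normal again by day three, so your schedule could pass a dose that injures the liver.

Sample every group, including vehicle, at 12 and 72 hours, and compare each dose with vehicle at the matching time. Record physical particles as well as infectious units. Watch for lethargy, prostration and bluish extremities 10–30 minutes after injection, and continue monitoring until necropsy.

The day-three sample still matters, since other vectors cause delayed, sometimes severe injury in other strains. Labs disagree in their late results, so check yours in a few mice first, with humane endpoints and acceptable enzyme limits agreed beforehand. Raised late values call for histology and closer observation, or a lower dose. Repeat both bleeds if the efficacy mice carry tumours.

Take forward the highest dose that meets your limits at both times.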